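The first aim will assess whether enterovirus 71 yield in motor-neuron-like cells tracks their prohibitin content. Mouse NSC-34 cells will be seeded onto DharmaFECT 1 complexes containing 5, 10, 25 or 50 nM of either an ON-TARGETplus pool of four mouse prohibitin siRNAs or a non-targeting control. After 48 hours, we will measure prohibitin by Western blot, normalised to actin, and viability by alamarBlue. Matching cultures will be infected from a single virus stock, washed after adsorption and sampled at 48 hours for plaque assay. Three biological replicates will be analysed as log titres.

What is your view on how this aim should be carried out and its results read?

The reading depends on whether a change in titre could arise from something other than prohibitin loss. One possibility is silencing of an unintended gene. The non-targeting control cannot reveal this, nor can the dose series, because off-target effects also grow with dose. However, each duplex makes up only a quarter of the pool, and ON-TARGETplus modifications reduce seed-driven silencing. To mislead, the remaining activity would have to suppress a gene that matters to the virus enough to shift titres severalfold, while paralleling prohibitin depletion. That is possible but unlikely, particularly if the effect appears at 5 to 10 nM.

A second possibility is that depleted cultures yield less virus because they contain fewer healthy cells. Prohibitin supports mitochondrial function, so this deserves attention, but a 10 to 20% loss of cells would shift yield by only roughly 0.05 to 0.1 log. Losses large enough to explain a tenfold fall should be evident with alamarBlue.

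The aim can therefore proceed as designed. Each dose should be compared with its matching non-targeting control, and the difference in log titre plotted against measured prohibitin, since knockdown may plateau. Titres that fall with prohibitin while viability holds would show that yield tracks its content and support a role in infection. Unchanged titres despite strong knockdown would argue against dependence over that range, while a fall only at toxic doses would be uninformative. An siRNA-resistant rescue would strengthen a later causal claim, but is not a prerequisite for this aim.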